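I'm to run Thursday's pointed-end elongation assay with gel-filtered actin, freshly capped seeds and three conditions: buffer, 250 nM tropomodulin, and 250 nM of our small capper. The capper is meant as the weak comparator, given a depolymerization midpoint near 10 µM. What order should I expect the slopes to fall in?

That label "weak" was earned in one direction and is being spent in the other. Stopping things from leaving and stopping them from arriving are distinct jobs, so potency at one needn't predict the other.

Our 10 µM describes subunit loss, and Thursday measures addition. I'd naively put the capper's slope next to buffer's, but it could be as low as tropomodulin's or lower, and I might then blame a swapped tube.

I can't call the order. Some cappers block growth at 100 to 250 times less protein than they need to slow shrinkage, cause unknown, and ours may or may not. I'll replace the single dose with threefold steps from 3 nM to about 20 µM for both proteins, add 2 µM pyrene actin, and normalize initial slopes to buffer. Those midpoints will decide which is the weaker growth blocker.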